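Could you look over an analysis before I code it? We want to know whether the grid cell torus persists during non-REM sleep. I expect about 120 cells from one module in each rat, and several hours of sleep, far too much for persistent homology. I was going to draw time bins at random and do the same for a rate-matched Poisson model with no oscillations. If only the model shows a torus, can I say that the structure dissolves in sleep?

That result alone would not justify it. During open-field foraging, recorded tori fade badly when random bins replace the most active vectors, while those from models like yours get clearer. I would not assume that sleep follows suit, but you could get your predicted result from selection alone.

Start with one sleep session and its simulation. Give each two treatments, the 15,000 most active vectors and a few random samples of 15,000. Keep later steps identical, and grade H1 and H2 separately against an ideal torus. Both have to fit.

Also simulate cells whose rates are all multiplied by the same rectified sum of cosines, with mean rates unchanged. That model shares the foraging recordings' preference for active vectors and fits them better under that rule.

If your ranking and verdict stay within the variation between samples, use one rule and mention the check. If they move further, I would first try analysing every session both ways, with roughly 20 draws and simulation runs. Report both outcomes, and leave "dissolves" out if either reveals a torus.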